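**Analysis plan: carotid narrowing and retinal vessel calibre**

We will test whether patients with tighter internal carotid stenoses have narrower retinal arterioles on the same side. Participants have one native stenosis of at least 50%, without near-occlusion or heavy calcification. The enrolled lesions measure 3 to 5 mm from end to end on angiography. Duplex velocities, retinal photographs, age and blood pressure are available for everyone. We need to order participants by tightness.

Most analysts would begin by ranking participants on peak-systolic velocity, and we will do so too.

That choice needs more care when a sample includes lesions of about 7 mm or longer. In that range, extra length tends to go with higher velocity at the same lumen area, so velocity should be modelled against length divided by area. Our lesions are all shorter than that and nearly alike in length, so no adjustment is planned.

We will take each participant's highest angle-corrected peak-systolic velocity and calculate its Spearman correlation with arteriolar calibre, with a confidence interval. A secondary regression will adjust for age and blood pressure. We will repeat both analyses using end-diastolic velocity and review the tracings wherever the two rankings conflict sharply. Velocity will be reported as an imperfect indicator of tightness.

The 7 mm boundary is approximate, and the length effect has not appeared consistently across centres. Anyone extending this plan to longer plaques should first check both against reference imaging.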